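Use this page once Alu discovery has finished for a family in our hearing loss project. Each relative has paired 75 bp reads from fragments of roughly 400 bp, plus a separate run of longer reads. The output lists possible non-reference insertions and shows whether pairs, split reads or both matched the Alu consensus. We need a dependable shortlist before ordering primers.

A consensus match can also come from 7SL RNA, Alu's ancestor, which an Alu-only mask leaves exposed.

1. Discard any call within 200 bp of a 7SLRNA annotation, because either evidence type can be fooled there.
2. Discard pair-only calls within one measured fragment length of reference Alus, because ordinary pairs reach beyond a small pad.
3. Skip step 2 for uniquely anchored long split reads, since fragment size does not affect them.
4. Look for leftover clusters just outside both masks, as these widths are only starting values.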